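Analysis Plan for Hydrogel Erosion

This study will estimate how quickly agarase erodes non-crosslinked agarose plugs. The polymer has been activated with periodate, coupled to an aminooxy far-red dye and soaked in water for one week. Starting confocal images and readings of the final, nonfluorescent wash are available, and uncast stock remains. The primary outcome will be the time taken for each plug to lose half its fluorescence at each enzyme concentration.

Water-washed agarose can retain substantial unbound dye, whose escape would be counted as erosion. Before making plugs, we will therefore dissolve the stock in DMSO (20 mL per 150 mg dry mass), precipitate it with acetone, soak it overnight in 200 mL acetone per 150 mg, rinse and dry it.

We will photobleach several spots in recast gel and divide the intensity recovered by the intensity bleached away, following one spot for 1–2 hours. Water-washed stock will provide the positive control. Erosion measurements will begin only when this fraction plateaus indistinguishably from zero. Otherwise, purification will be repeated.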